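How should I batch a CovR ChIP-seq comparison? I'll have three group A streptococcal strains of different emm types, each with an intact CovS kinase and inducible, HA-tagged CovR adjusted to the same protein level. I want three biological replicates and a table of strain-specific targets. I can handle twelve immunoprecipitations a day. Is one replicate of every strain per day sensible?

Before filling the calendar, look at what you are holding constant. It is the sum of a protein's modified and unmodified forms. If those forms bind differently, fixing their sum leaves the important ratio free, and no batching scheme corrects that.

CovR's phosphorylated fraction can be about five times higher in one strain than another, even with intact kinases. Weak phosphorylation can push promoter peaks below threshold, while strong phosphorylation can leave other sites undetected. Your table could thus contain false strain-specific entries for any strain. Experience differs among labs, so schedule a check.

Each replicate should contain every strain at a low and a high dose, for example 50 and 200 ng/ml if you use anhydrotetracycline. That makes six immunoprecipitations, and an untagged and an uninduced control per strain bring you to twelve. Repeat that whole block on three days. At each harvest, set aside cells for a Western blot and a Phos-tag gel, keeping the Phos-tag extracts cold and unboiled because phospho-aspartate is labile.

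Build the table only once the gels are in. Use uniform cutoffs, and enter a site as shared if each strain passes at one dose or the other. Then compare enrichment locus by locus alongside phosphorylation, splitting promoter from non-promoter peaks, without ranking activity by peak totals.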